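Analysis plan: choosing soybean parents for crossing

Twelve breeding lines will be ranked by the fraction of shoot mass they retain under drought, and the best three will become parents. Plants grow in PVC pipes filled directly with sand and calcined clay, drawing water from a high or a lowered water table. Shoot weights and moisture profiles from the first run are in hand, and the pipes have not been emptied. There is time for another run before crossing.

The usual first move is to divide each line's droughted mass by its control mass and sort the ratios. That assumes healthy controls. In bare PVC, wick-watered soybean can be stunted and shallow-rooted even when well supplied, so a line with suppressed controls could pass as tolerant. We will therefore proceed as follows.

1. Treat the first run as provisional and inspect rooting depth in several controls. No established correction factor can repair these weights.
2. Raise plants to maturity in our exact clay mix, rejecting it if it causes leaf necrosis or early death. Good moisture profiles cannot exclude either.
3. Repeat the run with an open-bottomed polyethylene sleeve in every pipe. Include the borders, since undersized border plants cast less shade.
4. Add replicated bare controls and compare their shoot mass and rooting depth with sleeved controls, because the evidence comes from one system and the cause is unknown.
5. Calculate retention as mean droughted mass divided by mean control mass, using sleeved pipes only, and choose parents from that ranking.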